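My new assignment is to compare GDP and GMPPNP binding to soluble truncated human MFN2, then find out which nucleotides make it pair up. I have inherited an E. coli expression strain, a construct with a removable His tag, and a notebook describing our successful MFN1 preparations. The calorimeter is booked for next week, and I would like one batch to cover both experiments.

The usual route would be to copy the MFN1 recipe, with about 400 mM salt and 5 mM MgCl₂ throughout, but that leaves MFN2 loaded with host nucleotide and mostly dimeric. It lets go of GDP roughly ten times more slowly, and its dimers outlast hydrolysis. I would be titrating occupied sites and trying to assemble protein that had already assembled.

What matters most is high salt with no magnesium until the final column. Magnesium generally stabilizes bound nucleotide, and salt may loosen the dimer. Their individual contributions are unknown, so I will change both. I will work at 4 °C and pH 7.5, with 2.5 mM β-mercaptoethanol in the first four steps.

1. I will break the cells in 50 mM HEPES, 1 M NaCl, 30 mM imidazole, 1 mM PMSF and 1 µM DNase I.
2. I will load Ni-NTA, wash with 20 mM HEPES, 1 M NaCl and 30 mM imidazole, and elute with imidazole raised to 300 mM.
3. I will add protease and dialyze overnight into 20 mM HEPES and 800 mM NaCl.
4. I will remove the protease, reload Ni-NTA in dialysis buffer, and collect the protein with wash buffer.
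5. I will gel-filter into 20 mM HEPES, 150 mM KCl and 5 mM MgCl₂, including 1 mM DTT only for the assembly portion.

I then need a mass near 50 kDa by light scattering, and no GDP or GTP in a denatured aliquot by ion-pair reversed-phase HPLC at 254 nm. Mass alone would miss GDP-bound monomers. If nucleotide lingers, I can try longer washing and dialysis, though that remedy is untested.

For assembly, I will give 50 µM protein two hours at room temperature with 500 µM ligand. GTP and GDP·BeF₃⁻ should yield dimers, whereas GDP, GTPγS and GMPPNP should not. Calorimetry will start at 80 µM protein with 1–2 mM nucleotide in the syringe. Even empty protein can fit to as little as half a site, so HPLC will be my measure of occupancy.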